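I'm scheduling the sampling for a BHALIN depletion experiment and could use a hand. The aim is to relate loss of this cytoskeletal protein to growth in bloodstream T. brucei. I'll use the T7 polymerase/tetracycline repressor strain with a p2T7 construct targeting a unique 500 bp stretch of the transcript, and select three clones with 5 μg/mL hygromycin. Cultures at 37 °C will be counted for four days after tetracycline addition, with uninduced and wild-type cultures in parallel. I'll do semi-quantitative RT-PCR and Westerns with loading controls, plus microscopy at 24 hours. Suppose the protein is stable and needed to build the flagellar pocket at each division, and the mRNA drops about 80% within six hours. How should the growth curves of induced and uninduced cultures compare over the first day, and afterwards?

RNAi removes the message but leaves existing protein intact, so a stable protein declines mainly by dilution as cells divide. Bloodstream T. brucei doubles roughly every six to eight hours. If synthesis falls to 20% of normal, protein per cell should be roughly 60% after one further doubling, 40% after two and 30% after three. Allowing several hours for the mRNA to fall, cells would retain roughly a third at 24 hours.

One risk is that residual synthesis suffices for pocket assembly. This would require cells to tolerate about a fifth of the normal supply, which is possible but less likely for a structural component needed at every division. Conversely, if old protein is locked into existing structures, new pockets could run short sooner than the Western suggests. Even then, defective cells must form and fail before counts diverge, so some lag remains.

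Crowding could also obscure the comparison. Controls grow about tenfold daily and saturate near 2 × 10⁶ cells/mL, so they would stall well within four days. Starting near 10⁵ cells/mL, diluting daily with fresh tetracycline for the induced cultures, and plotting cumulative growth avoids this.

The induced and uninduced curves should therefore run close together for much of the first day, through roughly two or three divisions, with at most a modest deficit by 24 hours. Clear separation is likeliest between 24 and 48 hours. Arrest and falling counts should follow, because bloodstream cells depend on the pocket for their rapid endocytosis. Uninduced cultures should continue to track wild type, and any late recovery would suggest escape from RNAi.

Counts and Westerns at 0, 6, 12, 18, 24, 36 and 48 hours, then daily, would capture the transition, with RNA taken at 0, 6 and 24 hours. Microscopy at 24 hours should catch early pocket defects, and a second look at 36 hours would show their progression.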